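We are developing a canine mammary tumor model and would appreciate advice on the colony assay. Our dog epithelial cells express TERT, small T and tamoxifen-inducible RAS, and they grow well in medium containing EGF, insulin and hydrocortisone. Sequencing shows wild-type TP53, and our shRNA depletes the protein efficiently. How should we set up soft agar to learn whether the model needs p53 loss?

Pilot two feeding schedules, because in comparable human cells, continuous EGF, insulin and hydrocortisone can allow colonies despite intact p53. Give one set of control and knockdown wells your normal medium. For the other, wash the cells, omit all three supplements from both agar layers and the overlay, and restore them after three days. Induce RAS throughout in both sets. Adopt whichever schedule leaves few control colonies and many knockdown colonies. This is an extrapolation from one human system, so check that your dog cells survive the gap, and shorten it if necessary.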